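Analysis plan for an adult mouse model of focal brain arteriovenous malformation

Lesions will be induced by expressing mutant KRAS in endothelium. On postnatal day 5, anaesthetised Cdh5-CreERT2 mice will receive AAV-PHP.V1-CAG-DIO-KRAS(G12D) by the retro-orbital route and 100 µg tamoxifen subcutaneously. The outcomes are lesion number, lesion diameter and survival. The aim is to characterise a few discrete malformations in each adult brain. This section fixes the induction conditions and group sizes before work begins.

A malformation grows from a rare initiating event, so very little vector is needed to produce a few. Under this schedule, the expected count is approximately the dose divided by 1.6×10⁷ genome copies (GC).

Our starting dose will accordingly be 3×10⁷ GC per pup, for roughly two lesions. We will not scale down from doses intended for broad transduction, since even 1×10⁹ GC would be expected to yield close to sixty lesions and shorten survival.

Support for the conversion is limited. Each lot will be piloted at 1×10⁷, 3×10⁷ and 1×10⁸ GC, and the final dose will be selected on count, spacing and survival to the endpoint. Dozens of lesions or deaths around weaning will prompt at least a tenfold reduction.

Enrolment will equal the required brains divided by the product of the surviving and lesion-bearing fractions, provisionally 0.80 and 0.85, plus a margin. Counts will cover whole brains and include zeros. Latex infusion and clearing will confirm feeding arteries and draining veins in a subset. Cre-positive controls will receive empty vector and tamoxifen.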